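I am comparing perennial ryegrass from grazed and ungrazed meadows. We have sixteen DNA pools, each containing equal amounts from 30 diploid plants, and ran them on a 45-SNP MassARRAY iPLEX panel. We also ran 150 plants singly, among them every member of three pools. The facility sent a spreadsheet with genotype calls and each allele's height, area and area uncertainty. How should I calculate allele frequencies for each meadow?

The usual approach is to take a ratio of raw areas and correct it for the imbalance seen in heterozygotes, but this assumes that homozygotes read 0 and 1. On iPLEX, an allele that is absent often gets some area anyway, probably from baseline noise. Homozygotes then drift toward the middle, especially in weak reactions, and a meadow fixed for one allele can look polymorphic. Steps 1 and 5 address this and matter most.

1. In every plant and pool, subtract the uncertainty from its own peak, giving x = area_A − uncertainty_A and y = area_B − uncertainty_B. This can remove much of a false peak while hardly changing the balance of two real ones.

2. Mark an assay missing if x + y falls below roughly 3. Adjust that threshold by looking at uncalled assays, keeping those with adequate signal. Set leftover negative values to zero.

3. Working in radians, calculate p = atan2(y, x)/(π/2). This angular scale is not known to outperform a simple ratio of the adjusted areas.

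4. For each SNP, obtain the mean and standard deviation of p for called AA, AB and BB plants. Plot sqrt(x² + y²) against p with and without subtraction, and confirm that the homozygotes draw together.

5. Calibrate pools against all three means. Below mean_AB, the B frequency is 0.5(p − mean_AA)/(mean_AB − mean_AA). Above it, use 0.5 + 0.5(p − mean_AB)/(mean_BB − mean_AB). Clamp the result between 0 and 1. Even after subtraction, a BB cluster can sit well short of 1, which no heterozygote correction repairs.

6. Compare your three checkable pools with frequencies counted from their members. Look hardest at rare alleles, since subtraction could erase a faint real peak.

The case for subtraction rests on cluster appearance, and a gain in final accuracy is unproven. A clean panel may benefit little, so run that last comparison both ways.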